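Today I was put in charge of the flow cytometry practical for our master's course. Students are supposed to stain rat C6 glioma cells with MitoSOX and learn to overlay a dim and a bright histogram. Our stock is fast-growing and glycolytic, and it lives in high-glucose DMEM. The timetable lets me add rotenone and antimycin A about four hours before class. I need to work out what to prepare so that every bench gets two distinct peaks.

A bright peak appears when superoxide oxidizes enough dye, and glycolytic tumor cells with glucose available may stay dim despite four hours of respiratory blockade. Extra antimycin is unlikely to rescue that. I'll order glucose-free DMEM, wash the cells twice, and use it to deliver 0.5 µM rotenone with 100 µM antimycin A. The big jump should need both the drugs and the missing glucose. Not every lab sees this, so I'll rehearse next week with drug and vehicle dishes in each medium, gating on living cells.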